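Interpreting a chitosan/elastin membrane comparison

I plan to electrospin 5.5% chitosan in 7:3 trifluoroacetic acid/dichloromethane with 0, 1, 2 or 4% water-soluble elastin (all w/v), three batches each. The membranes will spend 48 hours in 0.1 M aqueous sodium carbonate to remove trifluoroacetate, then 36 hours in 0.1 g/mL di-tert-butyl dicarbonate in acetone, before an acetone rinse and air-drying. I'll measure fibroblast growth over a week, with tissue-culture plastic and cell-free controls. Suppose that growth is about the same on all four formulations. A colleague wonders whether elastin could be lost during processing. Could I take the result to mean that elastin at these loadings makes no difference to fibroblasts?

No. Your colleague has a point, because the four membranes may contain much less elastin than you added, and may be quite similar by the time the cells reach them.

The acetone steps are unlikely to be responsible. Acetone precipitates proteins and is a poor solvent for elastin, so it should remove little. The step that matters is the 48 hours in aqueous sodium carbonate. Your elastin is water-soluble, nothing has crosslinked it, and the fibres are so thin that it has very little distance to diffuse once they swell. At roughly pH 11, chitosan is essentially uncharged and the elastin is negatively charged, so there is little electrostatic attraction to hold it in place. The later di-tert-butyl dicarbonate treatment caps amino groups without crosslinking them, so it will not anchor what remains, and more could escape into the culture medium.

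Your formulations start at roughly 0, 15, 27 and 42% elastin by weight of solids. Some may stay entangled within the chitosan, and the amount cannot be predicted from the recipe. However, elastin at the fibre surface, which the cells would contact, is the most easily lost. Equal growth could therefore mean either that fibroblasts are indifferent to elastin or that they encountered very little of it. Neither the plastic nor the cell-free controls separate these explanations.

Measure elastin in the as-spun membranes, after processing, and after soaking in serum-free medium. Amino acid analysis is suitable, with the 0% membrane as the blank, and assaying the carbonate bath for protein gives a quick first check. If little remains, crosslink before the aqueous step or couple elastin to the finished membranes, and confirm that the loadings differ before repeating the comparison.

Until then, you could conclude only that adding elastin to the spinning solution did not detectably change growth on membranes processed this way.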